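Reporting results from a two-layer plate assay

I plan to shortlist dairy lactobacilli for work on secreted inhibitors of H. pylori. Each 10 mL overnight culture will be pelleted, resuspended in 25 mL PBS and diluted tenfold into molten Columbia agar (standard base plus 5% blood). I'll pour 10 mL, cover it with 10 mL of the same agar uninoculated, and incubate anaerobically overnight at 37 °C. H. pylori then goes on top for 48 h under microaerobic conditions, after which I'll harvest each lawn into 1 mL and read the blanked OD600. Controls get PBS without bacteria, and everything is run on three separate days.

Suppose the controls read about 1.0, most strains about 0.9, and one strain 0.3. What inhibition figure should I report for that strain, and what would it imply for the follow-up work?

Inhibition is the fractional loss of growth relative to the PBS control, so this strain gives (1.0 − 0.3)/1.0 = 70%, against about 10% for most others.

With lactobacilli, it is natural to wonder whether acid alone explains this. That would require a good supply of fermentable sugar, and standard Columbia base has no added glucose and only a little starch. The blood contributes roughly 0.2 mM glucose, yielding under 1 mM lactic acid in a medium buffered by peptones and blood. Pelleting also removes nearly all the acid from the overnight culture. The other strains are acid producers too, yet barely affect the lawn on the same agar, so low pH is an unlikely explanation.

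Report about 70% inhibition, calculated against each day's control and given as the mean and standard deviation of the three days. Because uninoculated agar separates the organisms, the result points to a diffusible inhibitor. Shortlist this strain and move on to characterising what it releases.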